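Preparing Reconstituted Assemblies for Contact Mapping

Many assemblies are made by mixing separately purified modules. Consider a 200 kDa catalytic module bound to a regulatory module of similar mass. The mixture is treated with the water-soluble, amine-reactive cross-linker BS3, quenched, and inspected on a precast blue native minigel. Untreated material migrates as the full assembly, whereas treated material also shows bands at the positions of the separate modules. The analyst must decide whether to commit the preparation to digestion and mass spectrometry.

Compare treated and untreated material by size-exclusion chromatography before rejecting the preparation. A native gel can exaggerate dissociation, because a chemically modified assembly that holds together in buffer may separate as it migrates. This is known from limited experience with DSSO on pore-limited gels. BS3 also modifies lysines, but whether it does the same in a blue native system must be checked for each sample.

Use one column, physiological buffer, and similar loading concentrations. The resin must distinguish the assembly from species of half and double its mass. Because elution depends on shape, take the untreated peak as the standard.

A treated peak in that position can be collected and digested regardless of the gel, although its conformation may have changed. Where additional peaks occur, retain well-resolved intact fractions, abandoning the batch only if they are insufficient. Where the control also dissociates, substitute another solution measurement at the working concentration.

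Poor covalent joining of the modules is likewise no reason for rejection. Their interface may be small or devoid of lysines, and additional reagent cannot create reactive sites.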